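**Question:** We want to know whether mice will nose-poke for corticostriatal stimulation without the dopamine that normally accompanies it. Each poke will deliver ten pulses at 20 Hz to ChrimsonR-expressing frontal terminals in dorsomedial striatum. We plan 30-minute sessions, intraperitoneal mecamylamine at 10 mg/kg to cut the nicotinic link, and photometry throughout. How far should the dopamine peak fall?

**Best answer:** You are setting a powerful artificial input against an inhibitor that may only partly silence its target. A pathway driven hard can deliver its full output with much of its machinery out of action. Neutrophils, for instance, readily swallow beads presented by pipette even when the coating works poorly in suspension, possibly because forced contact makes up for the weak signal.

Your light trains may likewise make up for the receptors that the injection blocks, though that explanation is untested. Expect little or no fall. If the mice kept poking, you couldn't credit it to a dopamine-independent process.

Systemic mecamylamine at 10 mg/kg can spare this optogenetic response even though it more than halves visually evoked dopamine. Implant an optofluid cannula so that you can stimulate, record and infuse at one site. Deliver 2 µg/µL at 0.06 µL/min for about ten minutes, with saline on counterbalanced days. That removes roughly 60% of the peak, so design the behavioural test around reduced dopamine, and measure what remains in each mouse.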